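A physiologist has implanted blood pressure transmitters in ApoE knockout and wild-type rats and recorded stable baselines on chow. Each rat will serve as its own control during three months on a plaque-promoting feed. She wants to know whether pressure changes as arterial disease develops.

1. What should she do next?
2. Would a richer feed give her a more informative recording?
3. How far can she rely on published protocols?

1. She should test survival on a mild diet in a few spare knockouts for at least four weeks, checking breathing twice daily and following lipids. The implanted rats stay on chow meanwhile.

2. It might end the recording altogether. Paigen feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid can abruptly kill every knockout within fourteen days, apparently from pulmonary edema, while wild types carry on for months.

3. She can rely on them only partly. Outcomes are inconsistent across laboratories, so she must verify tolerance in her own animals.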